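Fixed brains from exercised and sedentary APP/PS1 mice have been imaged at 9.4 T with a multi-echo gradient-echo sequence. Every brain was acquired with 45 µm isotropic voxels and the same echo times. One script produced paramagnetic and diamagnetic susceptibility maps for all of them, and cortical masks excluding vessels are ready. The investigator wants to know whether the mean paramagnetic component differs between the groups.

Each voxel sums signals from opposing sources, so the split fitted by DECOMPOSE-QSM depends on both tissue and sampling. Coarser sampling of plaque-bearing cortex raises the paramagnetic mean while lowering diamagnetic magnitude, imitating extra iron when groups differ in voxel size. Here both were acquired at 45 µm, so no resolution mismatch enters the contrast. Proceed as usual: calculate one cortical mean per mouse, compare groups with Welch's t-test, and report the difference with its confidence interval as paramagnetic susceptibility measured at 45 µm.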